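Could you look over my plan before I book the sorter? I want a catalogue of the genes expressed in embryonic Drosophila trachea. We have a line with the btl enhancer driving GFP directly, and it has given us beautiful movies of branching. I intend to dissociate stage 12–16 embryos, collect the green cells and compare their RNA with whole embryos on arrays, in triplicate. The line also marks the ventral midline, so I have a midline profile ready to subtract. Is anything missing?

Change the label before you book. A direct btl reporter is also active in amnioserosa, lateral ectoderm and endoderm. In your movies you pick out branches by shape, but the sorter will take anything bright enough. Expect a mixture with trachealess enriched only about twofold. Subtracting the midline leaves those three other tissues in your catalogue.

1. Try another enhancer, or require two labels that overlap only in trachea. Either choice needs validating. Treat btl-GAL4 as suspect too until you have checked it.

2. Image the exact construct at high gain through entire embryos, at each stage from 12 to 16. List every fluorescent tissue.

3. Do a pilot sort at several gate stringencies. By qPCR, measure sorted-to-whole-embryo ratios for trachealess, single-minded for midline, a marker of every other tissue on your list, and twist for unlabelled mesoderm.

4. Read the ratios together. An exclusive marker is enriched by roughly p/f, the tracheal share of sorted RNA divided by the tracheal share of embryo RNA. A pure sort of a tissue contributing 5–10% would give ten- to twentyfold. Expression elsewhere lowers this, as does array compression, so trachealess is no direct measure of purity. If twist persists, try tighter gates. If off-target markers rise as much as trachealess, replace the label.

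5. After profiling, bin genes in steps of about 0.5 in log2 signal. Use in situ annotations to count tracheal, ubiquitous, other-tissue and unexpressed genes per bin, remembering that the last group may include staining failures.

6. If enrichment stays modest, call the cells reporter-positive and confirm candidates by staining.

The evidence here is limited to one reporter, and it does not separate broad expression from gating and measurement effects. Your pilot will show how your own line behaves. You can keep using it for movies either way.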